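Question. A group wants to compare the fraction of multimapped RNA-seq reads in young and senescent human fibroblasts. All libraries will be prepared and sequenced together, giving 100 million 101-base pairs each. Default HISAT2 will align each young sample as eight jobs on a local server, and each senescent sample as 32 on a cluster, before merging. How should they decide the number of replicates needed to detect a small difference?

Model answer. A sequencing batch effect is the obvious concern, but the libraries are processed together. What differs between groups is how finely the data are divided for software that remembers earlier input. Each portion teaches it something different, and when portion size follows the experimental group, the resulting bias survives any amount of replication.

HISAT2 remembers splice sites. Finer division happens to lower its multimapped count, probably because undiscovered junctions conceal alternative placements. Senescent cells would appear to yield fewer ambiguous reads, and more replicates would only make that artefact more significant.

Because chunking makes some multimapped reads look unique, the group must equalise it before calculating power. They should use the same few multithreaded processes per sample on both machines. Aligning one sample unsplit and at that chunk count will show the remaining shift in unique reads and secondary alignments, which alignment rate conceals. They can then choose replicate numbers from the variance among identically aligned pilot samples.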